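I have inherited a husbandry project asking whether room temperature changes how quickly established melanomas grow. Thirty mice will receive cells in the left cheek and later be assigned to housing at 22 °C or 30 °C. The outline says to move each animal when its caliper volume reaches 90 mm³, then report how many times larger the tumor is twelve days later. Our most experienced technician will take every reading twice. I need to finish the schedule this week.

Both the move and the final ratio depend on that first number, so what does it contain? A small cheek tumor sits within muscle, and the jaws close around both. At 90 mm³ I could be moving a mouse with almost no tumor. Our technician would enclose the same muscle twice, however carefully she worked.

The ratio suffers too. Cheek readings tend to run high below roughly 200 mm³ and low above that, so I would be dividing an understated endpoint by an overstated start. I need imaged volumes.

I will book cone-beam CT before room assignment and during follow-up, without contrast and at 0.2 mm voxels. Scanning five mice together should take about as long as using calipers.

Hand outlines would depend on who drew them, so I will automate a left-right comparison. The script must threshold bone and teeth for landmarks, straighten each head, and register it to its reflection. It will then subtract the healthy side's tissue, filter the excess-thickness map, and total the volume, allowing for voxels resized by warping. This requires the right cheek to stay free of tumor.

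The approach has been tried in few models, and its absolute accuracy is unverified. I will review overlays, rescan some mice after repositioning, and have uninjected cheeks measured blind both ways to find the detection floors. I will also plot caliper minus CT volume against size as the weeks pass.

Then I can pick a new entry size above the CT floor, rank mice by imaged volume, and randomize rooms within consecutive pairs. Ratios will use scans alone, with starting volumes comfortably above rescan error.

If I cannot get scanner time, everyone gets randomized on one preset day. I will abandon the ratio and compare final absolute volumes, read without knowledge of room or previous values. That fallback is logical, though untested.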